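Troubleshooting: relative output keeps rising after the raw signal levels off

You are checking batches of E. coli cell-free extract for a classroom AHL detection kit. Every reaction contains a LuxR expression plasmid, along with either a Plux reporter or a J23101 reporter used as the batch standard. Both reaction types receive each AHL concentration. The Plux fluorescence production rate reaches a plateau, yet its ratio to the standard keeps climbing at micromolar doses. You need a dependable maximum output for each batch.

Most people first remake the AHL dilutions and match the paired reactions more carefully. That cannot help if the treatment itself lowers the standard. LuxR combined with AHL can repress J23101 in living E. coli, severalfold at high doses. The evidence is sparse and does not cover extracts, so start by plotting your standard's own rate against dose.

To score a batch, keep the LuxR plasmid in the standard to match resource demand, but add solvent without AHL. Take S as the slope of background-subtracted fluorescence over a common linear interval. There is no cell density to divide by. Report S(Plux at each dose)/S(J23101 without AHL), keeping that denominator for the whole batch, and read the maximum from the plateau.

To identify the cause, run J23101 with neither component, LuxR alone, AHL alone and both, then do the same for PlacIQ. If only J23101 falls, and only with both, the repression is specific. A fractional loss r inflated your old ratio by 1/(1 − r). If PlacIQ also falls, investigate general inhibition, including the solvent.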